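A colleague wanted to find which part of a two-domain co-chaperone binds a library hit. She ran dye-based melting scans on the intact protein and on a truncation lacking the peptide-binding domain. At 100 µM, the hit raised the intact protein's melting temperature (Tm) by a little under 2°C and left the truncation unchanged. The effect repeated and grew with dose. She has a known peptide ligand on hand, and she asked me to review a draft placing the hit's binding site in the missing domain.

What stands out is that so much compound gives so little shift, and that the shift needs a domain built to hold peptides. Such domains often expose hydrophobic surfaces that bind many molecules weakly. A detergent could give the same result, complete with repeatability and dose dependence. My review asked for the following work.

First, she should repeat the scans with both constructs at about 7.5 µM in matched buffer and DMSO. Each needs vehicle, the hit, the peptide, and, most importantly, the detergent CHAPS at the same 100 µM, far below its critical micelle concentration. She should also combine the hit with saturating peptide. A further shift would suggest contact outside the peptide pocket without showing specificity.

Next, she should calculate ΔTm = Tm(with additive) − Tm(matched reference), estimate uncertainty from replicates, and compare hit with detergent on each construct. Matching patterns would leave the site unestablished. Detergents may raise or lower Tm, and experience across labs is mixed, so she has to check the direction and size herself.

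The other essential is an independent saturation test. She can use surface plasmon resonance, with the peptide as a positive control and twofold dilutions of the hit from about 200 µM, if it stays dissolved. She should fit response against concentration using R = Rmax × C/(Kd + C). For one site, Rmax should not exceed the immobilized protein response multiplied by the hit-to-protein molecular weight ratio. Isothermal titration calorimetry, corrected for dilution heats, then checks stoichiometry, although faint heats cannot exclude weak binding.

Her claim can stay if binding saturates with plausible stoichiometry and the truncation agrees. If the hit resembles CHAPS and never saturates, the draft should describe a domain-dependent interaction with no evidence of a specific site over the tested range. The hit might still inhibit the protein.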